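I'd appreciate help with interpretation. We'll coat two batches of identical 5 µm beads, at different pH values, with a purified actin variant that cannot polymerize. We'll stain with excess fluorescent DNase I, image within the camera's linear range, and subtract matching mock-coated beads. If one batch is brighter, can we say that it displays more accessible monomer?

You're converting everything retained into an amount of one thing, so I'd ask whether it has anywhere else to go. Manganese disappearing from a hydroponic tank overstates plant uptake because much ends up elsewhere, possibly precipitated.

In growth cones, DNase I does have alternatives, namely filament pointed ends and mitochondria. Extracting living sister cells reveals a mostly central residual, which probably hides some peripheral enrichment.

Your beads offer neither. Actin that cannot polymerize makes no filaments, and a purified coating has no organelles. Your blank already covers the bead surface itself. Compare mean intensities across independent coatings as usual, and conclude that the brighter batch displays more monomer accessible to the probe.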